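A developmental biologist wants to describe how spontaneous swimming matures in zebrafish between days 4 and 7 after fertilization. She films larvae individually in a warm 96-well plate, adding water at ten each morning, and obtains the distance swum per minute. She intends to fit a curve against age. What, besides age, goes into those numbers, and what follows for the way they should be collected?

A curve fitted straight away could credit age with changes caused by the medium. Evaporation removes water but leaves salt, so losing a fraction f gives C = C₀/(1 − f). A 10% loss means about 11% higher salinity, which each refill suddenly reverses. Holding C steady requires keeping f near zero.

Therefore, close brim-full wells with optical adhesive film throughout, and exclude those containing bubbles, which disrupt tracking. Despite the apparent oxygen risk, these larvae tolerate it. They reportedly swim more robustly too, although salinity's role is untested. Check against siblings in refilled wells.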